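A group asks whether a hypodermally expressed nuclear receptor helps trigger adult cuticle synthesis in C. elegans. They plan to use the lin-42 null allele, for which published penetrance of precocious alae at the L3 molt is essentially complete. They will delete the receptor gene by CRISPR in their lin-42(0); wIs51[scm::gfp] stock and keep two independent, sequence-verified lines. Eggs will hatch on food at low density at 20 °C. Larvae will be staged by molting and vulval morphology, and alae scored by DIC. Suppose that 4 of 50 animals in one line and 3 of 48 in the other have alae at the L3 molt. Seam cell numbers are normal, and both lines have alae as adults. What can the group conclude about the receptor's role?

The two lines give 7 animals with precocious alae out of 98, or about 7%. Against nearly complete penetrance, that is far beyond sampling error. But the high figure comes from the published mutant, while the low one comes from this group's edited stock, so we need to consider everything that separates them.

CRISPR can introduce unintended mutations, though two independent lines are unlikely to share an accidental suppressor. Starvation and passage through dauer can modify heterochronic phenotypes, but these larvae hatch on food at low density at 20 °C. Loss of lin-42 disturbs developmental pace, which staging by molt and vulva largely handles. Normal seam counts and adult alae argue against missing cells or a simple inability to build or see the ridges.

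Then there is wIs51. It is there to mark seam nuclei, but it is also an integrated multicopy array, active in the very cells that make alae. Its promoter copies could soak up transcription factors, and its insertion site or linked variants could alter developmental timing. The stock could also have acquired a modifier during construction or maintenance. These are possibilities rather than established effects, but nothing described excludes them.

Does having two lines help here? Both inherited the same array and background, so they would agree just as well if the parent already made few precocious alae. We have no score for that parent. If it is near 100%, the deletion strongly suppresses the phenotype. If it is near 10%, the deletion may have done nothing.

For now, the group can conclude that the receptor is not essential for adult alae in this background, but cannot yet credit its loss with suppressing precocious ones. I would have them score the unedited lin-42(0); wIs51 parent alongside both deletion lines, about fifty animals each, under identical conditions. High penetrance in that parent would support a role for the receptor in promoting early adult cuticle synthesis when lin-42 is absent. I cannot say that the marker background is responsible, but I am confident that the present counts cannot separate its effect from the receptor's.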